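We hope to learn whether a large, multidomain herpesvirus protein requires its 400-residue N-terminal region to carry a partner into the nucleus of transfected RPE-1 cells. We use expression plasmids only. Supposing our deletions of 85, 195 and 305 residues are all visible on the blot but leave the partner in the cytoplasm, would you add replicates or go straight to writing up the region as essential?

I would first delete all 400 residues. Replicates cannot exclude a defect shared by your three truncations. A longer deletion can retain partial function where shorter ones fail, though the evidence is one unexplained herpesvirus construct, so don't expect it. Assay two independent clones beside wild type, empty vector and an inactive truncation, with a blot. If import reproducibly exceeds background, call the region dispensable in this assay and give the percentage of wild type. Report support for a requirement only if the remainder accumulates, appears folded and also fails another endpoint.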